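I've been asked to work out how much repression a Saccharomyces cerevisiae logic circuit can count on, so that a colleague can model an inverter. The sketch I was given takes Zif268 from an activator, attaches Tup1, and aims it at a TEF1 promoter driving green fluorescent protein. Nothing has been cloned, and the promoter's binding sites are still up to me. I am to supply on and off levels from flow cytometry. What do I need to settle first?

The model needs numbers from healthy cells, and this sketch may never give me any. Zif268–Tup1 can cripple growth at moderate expression, however well Zif268 behaves with VP16. My money is on it landing elsewhere in the genome and switching off genes needed for growth. TetR–Tup1 gives normal colonies, so I'll change the binding domain now.

For a first try, I'll drive it from the HAC1 promoter on a centromeric plasmid and put four tet operators in TEF1. My on level must come from that same modified promoter without repressor, or I would be counting the effect of the insertions as repression. I expect the off level to be more than 100-fold lower.

I also need the whole distribution, because somewhat fewer than one cell in ten will stay brighter. I half suspect plasmid loss there, though uneven repressor expression would do it too. I'll check that 50 µM tetracycline brings the whole population back on.

I'll build the inverter on TetR–Tup1 and give my colleague the two levels plus the escaping fraction.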